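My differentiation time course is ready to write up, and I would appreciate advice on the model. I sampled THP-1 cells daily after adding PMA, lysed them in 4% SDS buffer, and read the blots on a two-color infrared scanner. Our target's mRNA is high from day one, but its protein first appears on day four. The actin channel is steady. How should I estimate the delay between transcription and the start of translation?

A delay fitted now could mistake the day the protein becomes detectable for the day translation starts. SDS lysis can underreport a target even with steady actin, and an infrared scanner measures only what reaches the membrane. Your apparent switch might be a gradual rise.

Collect paired, equal pellets on each day, including day four as the positive control. Lyse one in your usual buffer and its partner in the same buffer containing 300 mM NaCl, at about 50 µL per million cells. Match sonication, heating and cell equivalents, scan them together below saturation, and normalize whole bands to actin. This comparison is necessary because the case for salt rests on qualitative evidence from a single protein, RGC-32.

If salt reliably adds signal, validate the band by knockdown and rerun the entire series with it before modeling. A specific day-one band would rule out a day-four start. If the buffers agree, retain yours and report the time of first detection. Either way, attributing the rise to translation also requires examining turnover.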